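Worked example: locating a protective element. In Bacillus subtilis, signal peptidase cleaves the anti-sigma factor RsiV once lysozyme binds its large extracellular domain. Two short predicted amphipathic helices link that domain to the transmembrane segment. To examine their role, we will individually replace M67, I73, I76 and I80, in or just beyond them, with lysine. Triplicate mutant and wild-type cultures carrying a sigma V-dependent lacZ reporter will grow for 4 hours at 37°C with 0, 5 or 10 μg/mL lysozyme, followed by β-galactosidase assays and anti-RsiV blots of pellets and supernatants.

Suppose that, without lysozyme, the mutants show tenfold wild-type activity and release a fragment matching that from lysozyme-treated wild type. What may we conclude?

Let's draw the normal sequence: lysozyme binds RsiV, signal peptidase cuts, the extracellular domain is released, and destruction of the remaining stub frees sigma V. Our mutants show both the released fragment and the transcriptional response without the trigger.

Could the lysines simply misfold the whole protein? That would also free sigma V, so the tenfold reporter signal alone wouldn't settle it. But these are single changes in a linking region, outside the body of the lysozyme-binding domain. All four would have to unfold that domain, and the unfolded product would then have to survive the many proteases in the B. subtilis wall and medium. We would expect loss of signal or assorted smaller pieces. Instead we recover a discrete fragment matching the normal product, which makes global misfolding a poor explanation. Any further response to 5 or 10 μg/mL lysozyme would support retained function, although a mutant that is already fully cleaved needn't respond further.

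Could the added charge prevent proper membrane insertion, with protein reaching the medium by lysis? The transmembrane segment is unchanged, and one lysine some distance beyond it is unlikely to reverse its orientation. Lysis also wouldn't by itself generate the matching fragment. The economical reading is that RsiV is exported and cut at or very near its usual site, although a blot cannot identify the exact bond.

We may therefore conclude that M67, I73, I76 and I80, and by reasonable inference the amphipathic region they occupy, are needed to protect RsiV from cleavage when lysozyme is absent. Disrupting them permits lysozyme-independent processing, most likely by signal peptidase, and so activates sigma V. This locates a protective element, while leaving open whether it works by lying in the membrane or through protein contacts, and how lysozyme relieves that protection.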